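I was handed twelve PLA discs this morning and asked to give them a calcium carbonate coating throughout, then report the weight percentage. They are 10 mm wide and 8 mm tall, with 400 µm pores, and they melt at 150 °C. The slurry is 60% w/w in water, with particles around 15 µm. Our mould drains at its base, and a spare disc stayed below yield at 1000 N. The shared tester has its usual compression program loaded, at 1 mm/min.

A draining base combined with 1 mm/min is what worries me. Four millimetres of travel would give the water four minutes to escape, probably leaving a paste too stiff for even these generous pores. I would see 1000 N on the screen and still have nearly bare discs.

I will change the program to 150 mm/min in displacement control, with no slowing before the target. That cuts the same travel to under two seconds. A spare goes first, with a little over 1 mL of slurry. If it overshoots, I will bring the trigger down and keep the speed.

Afterwards, the discs stay in their powder for 45 minutes at 155 °C. I will cool them, sonicate them in water for half an hour, dry them and divide each gain by the final weight, hoping for about 6–8%.

Support for the speed effect is only preliminary, so I will split one disc for microscopy. If its middle is bare, I will check the actual crosshead speed before touching force or recipe.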